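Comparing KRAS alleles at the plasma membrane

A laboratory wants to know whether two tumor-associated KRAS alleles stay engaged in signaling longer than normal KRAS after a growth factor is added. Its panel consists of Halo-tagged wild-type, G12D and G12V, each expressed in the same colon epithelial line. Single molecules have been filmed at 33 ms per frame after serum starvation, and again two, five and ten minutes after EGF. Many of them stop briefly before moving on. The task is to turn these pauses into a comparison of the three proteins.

Pausing can be read here in the usual way, as a broad indicator of activation. That reading fails when a variant is inactive but clings to a slow upstream partner. Dominant-negative S17N, for example, binds exchange factor tightly and can pause more than oncogenic KRAS after EGF, probably because recruited SOS1 is itself often trapped. This panel contains only wild-type and oncogenic proteins, among which trapping broadly follows activation, so the standard analysis applies.

1. Confirm that the movies contain fewer than one molecule per µm², and keep tracks of at least ten frames.
2. Score a pause when a molecule remains within a 50 nm radius for at least five frames. Check these starting settings against your localization precision, then hold them constant across alleles.
3. Divide trapped time by total tracked time for each allele at each time point. Report event frequency and zone size as well. Give little weight to pause duration, which distinguishes variants poorly.
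4. Take serum-starved wild-type as the low-trapping reference.
5. Compare the alleles at matched times and plot the whole time course. This matters most for the present question. Wild-type trapping can peak at about two minutes and return to baseline by five, while G12D rises more slowly, so a single early measurement could hide the difference.
6. If an immobile fraction is wanted, report it separately. Count molecules whose 200 ms diffusion coefficient falls below the 95th percentile for fluorophores fixed on glass.

An allele whose trapping stays elevated after wild-type has returned to baseline can reasonably be described as showing more sustained activation. Findings on trapping vary between laboratories, so check the interpretation in your own cells with a GTP-loading pull-down at the same time points.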